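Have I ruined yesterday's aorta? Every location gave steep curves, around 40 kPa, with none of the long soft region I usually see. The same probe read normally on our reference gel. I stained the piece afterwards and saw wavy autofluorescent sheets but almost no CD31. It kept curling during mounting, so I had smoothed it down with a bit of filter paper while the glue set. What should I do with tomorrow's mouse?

That piece is lost for endothelial measurements, I'm afraid. The filter paper almost certainly wiped off the cells, leaving you probing the wavy, autofluorescent elastic lamina. Go ahead tomorrow, but change the mounting:

- Flush gently and keep the vessel wet in buffer containing calcium, since bubbles and drying also strip endothelium.
- Open 3 to 4 mm lengths without dragging the scissors along the lumen.
- Pin the corners lumen up on silicone, submerged and clear of the cantilever holder. If you need glue, use tiny corner dabs and touch only the edges.
- Check a few central curves for the soft region before mapping, and keep a spare segment ready.

Stain an unmounted piece for CD31 alongside the measured one. If both are bare, check your dissection and staining.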